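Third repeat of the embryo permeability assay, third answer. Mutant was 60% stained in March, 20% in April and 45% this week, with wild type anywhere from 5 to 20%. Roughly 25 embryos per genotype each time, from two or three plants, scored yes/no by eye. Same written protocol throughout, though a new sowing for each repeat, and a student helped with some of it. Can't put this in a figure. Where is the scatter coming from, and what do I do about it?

My best bet is small samples plus differences in embryo stage. With 25 embryos, a true rate of 40% can easily read anywhere from 20 to 60%, and embryos from the same plant aren't independent, which widens that further. Your wild-type range is just one to five embryos.

Beyond sampling, I'd check these in order:

1. Stage. In Arabidopsis, wild-type embryos only begin excluding toluidine blue around mid torpedo and keep tightening afterwards, and each sowing develops at its own pace. Tag flowers at opening and stain a wild-type age series to find when embryos fill the seed and stay pale but haven't begun to dry. Compare genotypes at that morphological stage, since a mutant that merely lags can look leaky.
2. Scoring. Faint staining is easily called either way. Photograph at fixed settings and score blind against reference images.
3. Handling. Nicks admit dye, and extra staining time tips borderline embryos over. Use one dye batch, time the stain and rinse, and exclude torn embryos by a rule set beforehand.
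4. The plants. Growth conditions may shift the phenotype, so randomise genotypes within trays. Confirm that each mutant parent is homozygous, if you haven't already.

The quickest check is to split the existing counts by plant and operator, then have both of you rescore any photos blind. Disagreement on the same images means scoring. If you agree, each dissect and stain half the embryos from the same siliques, where a consistent difference points to handling.

For the next run, use six plants per genotype and about 20 embryos per plant, with one person dissecting coded samples in alternating order. Include a few deliberately nicked wild types to show that the dye worked. Repeat over three sowings, plot one point per plant, and use a binomial mixed model accounting for plant and sowing. If yes/no calls remain ambiguous, measure the stained fraction of each embryo in Fiji.

Keep all three existing runs. The mutant looks higher in at least two, so there may well be a real, partly penetrant defect, and showing each run beside its own wild type is perfectly respectable.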